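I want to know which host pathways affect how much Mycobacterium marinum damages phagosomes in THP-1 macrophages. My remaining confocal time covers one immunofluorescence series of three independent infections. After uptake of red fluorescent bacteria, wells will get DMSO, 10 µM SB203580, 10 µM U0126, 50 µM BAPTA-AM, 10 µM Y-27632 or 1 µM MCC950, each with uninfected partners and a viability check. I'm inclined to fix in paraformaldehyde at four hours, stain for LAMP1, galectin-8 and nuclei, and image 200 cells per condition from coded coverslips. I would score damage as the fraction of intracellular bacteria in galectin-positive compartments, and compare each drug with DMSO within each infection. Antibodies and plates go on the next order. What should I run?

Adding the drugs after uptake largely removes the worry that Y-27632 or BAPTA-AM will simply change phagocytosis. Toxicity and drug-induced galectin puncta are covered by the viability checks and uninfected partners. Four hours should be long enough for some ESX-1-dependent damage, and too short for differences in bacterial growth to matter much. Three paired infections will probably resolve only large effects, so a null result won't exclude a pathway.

My readout is itself a host response, and I am drugging the host. Could any treatment remove the label while leaving the damage? With a single marker I couldn't tell. Which drug does so cannot be reasoned out, as galectins need no calcium to bind sugars. A small amount of experimental data suggests that 50 µM BAPTA-AM can all but eliminate galectin-8 recruitment to damaged phagosomes, whereas galectin-3 labelling persists or increases. I would risk reporting strong protection where there was none, and a co-stain is the small check that would expose it.

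I'll give the LAMP1 channel to galectin-3 and keep the six conditions, three infections and coded coverslips. Damage will be the fraction of intracellular bacteria with galectin-3, identified without reference to galectin-8 and compared with DMSO within each infection. Galectin-8 gets its own tally, and losing it alone will suggest a recruitment failure. Should both decline, I'll want a dextran leakage assay before claiming protection.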